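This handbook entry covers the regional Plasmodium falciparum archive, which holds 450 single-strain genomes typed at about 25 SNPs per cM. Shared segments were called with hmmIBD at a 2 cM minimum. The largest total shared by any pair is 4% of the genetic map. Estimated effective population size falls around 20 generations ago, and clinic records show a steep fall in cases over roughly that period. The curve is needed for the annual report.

1. Look at maximum pairwise sharing before interpreting the fall. Segments from ancestors under 1.5 generations back can deepen an IBDNe dip near generation 20 despite accurate calls. Removing them helps greatly in simulations, but is difficult in field samples, where ages are unknown. Siblings often share 25% to 50%. Our maximum is 4%, so immediate relatives are absent.

2. Keep all 450 genomes. There are no close relatives to prune, and needless removal can inflate recent estimates.

3. Leave the minimum at 2 cM. A higher cutoff weakens older estimates and would retain relatives' long segments anyway.

4. Run IBDNe with its usual bootstrap intervals to show the uncertainty. Experience with these dips is mixed across labs and may not transfer, so check the fall against those intervals and the clinic dates.

5. Report the decline as consistent with the clinic records, because they supply independent evidence. State the assumed generation time, since any calendar date depends on it.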